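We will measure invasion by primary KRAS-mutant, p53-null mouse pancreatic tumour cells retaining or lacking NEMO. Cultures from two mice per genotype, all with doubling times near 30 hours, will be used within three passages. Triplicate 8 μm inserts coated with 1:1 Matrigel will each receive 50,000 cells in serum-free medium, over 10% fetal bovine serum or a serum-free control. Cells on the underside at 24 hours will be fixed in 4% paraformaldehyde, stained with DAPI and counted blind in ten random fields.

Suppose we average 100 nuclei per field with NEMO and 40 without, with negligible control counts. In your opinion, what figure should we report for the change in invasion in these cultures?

The first thing that could inflate the difference is division during the assay, since DAPI counts daughters as well as the cells that crossed. At a 30-hour doubling time, numbers can rise about 1.7-fold in 24 hours, but that factor is shared by both genotypes and cancels in the ratio. Even if the NEMO-deficient cells stopped dividing completely while the others grew at full speed, growth could not produce a 2.5-fold gap. The real effect should be far smaller, because cells spend much of the assay in low serum before reaching the underside.

I also considered whether the medium or coating could selectively kill cells lacking NEMO, which are vulnerable to TNF-induced death. Serum withdrawal is a stress, and Matrigel carries growth factors as well as providing a barrier. However, you would need to lose about 60% of the deficient cells within a day to explain the result this way. You are adding no TNF, neither Matrigel nor ordinary serum is a substantial source of it, and these cultures already grow normally in their usual medium. Matrigel also tends to support epithelial survival, so selective death on that scale is unlikely. Paraformaldehyde and DAPI should preserve and reveal both genotypes equally, with the upper surface cleared as usual.

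I would report a 60% reduction in invasion in the NEMO-deficient cultures, or relative invasion of 0.40, from 40 versus 100 nuclei per field. No growth correction is needed, and subtracting the negligible serum-free counts changes nothing. Describe it as serum-directed invasion through Matrigel at 24 hours, and show the value for each of the two mice per genotype alongside the mean.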